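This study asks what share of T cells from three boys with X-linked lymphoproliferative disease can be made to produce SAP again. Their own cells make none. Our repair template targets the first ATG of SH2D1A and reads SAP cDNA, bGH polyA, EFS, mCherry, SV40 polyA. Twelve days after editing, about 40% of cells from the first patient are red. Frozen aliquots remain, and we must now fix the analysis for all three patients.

EFS sits immediately behind a cDNA that depends entirely on the SH2D1A promoter. At this locus, that arrangement can leave SAP undetectable in brightly fluorescent cells. Promoter interference is the suspected cause, although it has not been shown directly and the evidence is narrow. A polyA signal is no guarantee against it, so 40% red will not be reported as 40% corrected.

First, thawed aliquots will be stained for intracellular SAP beside healthy, unedited and template-only cells. We will calculate R = (SAP-positive fraction minus background) / mCherry-positive fraction and compare SAP brightness with that of healthy cells.

If R is near one and brightness is normal, mCherry will be accepted. If R is low, ddPCR across the junction, with one primer beyond the homology arm, will distinguish poor integration from a silent insert.

For a silent insert, we will rebuild the template as stop-free SAP cDNA, P2A, mCherry, WPRE and polyA, omitting EFS. Red fluorescence will then depend on SAP translation. R will be measured again before the remaining patients' cells are used.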